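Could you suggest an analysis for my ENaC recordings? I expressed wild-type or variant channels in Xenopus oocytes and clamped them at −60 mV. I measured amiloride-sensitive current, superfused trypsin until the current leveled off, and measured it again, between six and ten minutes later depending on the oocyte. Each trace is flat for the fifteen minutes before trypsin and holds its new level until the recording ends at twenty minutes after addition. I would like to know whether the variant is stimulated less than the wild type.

Your plateau readings are suitable, and an ordinary after/before ratio will answer the question.

Reading at a plateau becomes misleading when the answer depends on how long you wait. That happens in native mouse connecting tubules and collecting ducts, where current creeps upward on its own and the trypsin response falls away after a few minutes. Such recordings need a fixed early reading and subtraction of the change in time-matched mock cells. Your traces, however, are level both before treatment and after activation. There is no run-up to remove and no passing peak to miss, so six minutes and ten minutes give the same answer.

For each oocyte, subtract the current in amiloride from the current without it, once at baseline and once at the plateau. Divide the plateau difference by the baseline difference. Compare these ratios between constructs, accounting for oocyte batch. Present the absolute currents alongside them, because a variant that starts out more active can show a smaller fold increase while reaching the same final current.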